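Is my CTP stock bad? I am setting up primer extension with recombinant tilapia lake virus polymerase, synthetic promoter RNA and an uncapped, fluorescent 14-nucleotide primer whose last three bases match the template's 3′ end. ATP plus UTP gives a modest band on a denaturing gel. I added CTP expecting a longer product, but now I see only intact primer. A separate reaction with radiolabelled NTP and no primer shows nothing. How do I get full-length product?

Try a primer with two matches before replacing the CTP. This enzyme holds template base 1 at −1 and base 2 at +1, where the incoming nucleotide binds. Base 3 sits in a separate pocket, so your third match leaves the primer poorly seated instead of stabilising it. CTP pairs with base 2 and probably outcompetes the primer there. Your empty no-primer lane does not rule this out, because the enzyme can bind CTP without making detectable RNA from it.

Remove the primer's last base so that it ends opposite base 2. Run the old and new primers side by side with ATP and UTP, then with CTP added, then with all four NTPs. Accept a primer only if it works in the complete mix. Include a dinucleotide complementary to the first two template bases, with radiolabelled NTP, to confirm that the enzyme is active.

Your new 13-mer should stall at a length of 13 plus the last template position copied, minus 2. The competition explanation comes from structures and qualitative gels rather than direct measurement, so do run the comparison.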